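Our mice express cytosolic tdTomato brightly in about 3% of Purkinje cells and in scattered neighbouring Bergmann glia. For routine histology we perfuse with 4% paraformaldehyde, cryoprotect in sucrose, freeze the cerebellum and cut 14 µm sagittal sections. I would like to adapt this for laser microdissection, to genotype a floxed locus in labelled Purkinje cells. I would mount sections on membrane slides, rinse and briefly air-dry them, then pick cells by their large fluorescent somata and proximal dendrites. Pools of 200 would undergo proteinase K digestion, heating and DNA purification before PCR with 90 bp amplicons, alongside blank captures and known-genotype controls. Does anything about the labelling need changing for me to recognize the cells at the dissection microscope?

Recognition requires that tdTomato stays in the cells, remains fluorescent on the slide, and outlines something distinguishable from labelled glia.

Retention would be a serious concern in fresh-frozen tissue, where a soluble cytosolic protein can escape on thawing and rinsing. Here, however, paraformaldehyde perfusion crosslinks it in place before freezing, just as in the routine histology.

The less established step is viewing a dried section on a membrane without a coverslip. Drying may dim the signal, while scattering and membrane background reduce contrast. But the plan contains no alcohol or xylene dehydration to denature the protein, and heating comes only after capture. The chromophore is enclosed in a stable protein barrel, the drying is brief, and the starting signal is bright. Fine branches may become harder to see, but selection depends only on somata and thick proximal dendrites, which should remain visible.

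Bergmann glia share both the colour and the layer, so the distinction must come from shape. A Purkinje soma is roughly 15 to 20 µm across, about twice the diameter of a Bergmann soma and four times its profile area. Sagittal sections also follow the plane of the Purkinje dendritic tree, whose stout trunk differs from thin glial fibres. Some somata will be only grazed at 14 µm, but the stated criteria exclude those fragments, and with 3% labelling, fluorescent Purkinje cells should seldom overlap.

Finally, the fixation that preserves the label must leave usable DNA. Digestion, heating, purification and 90 bp amplicons address crosslinking and fragmentation. Even if only a quarter of the nuclear DNA were recovered, 200 cells would supply about 100 copies of the locus, and the planned controls check amplification and background contamination.

Nothing about the labelling needs changing, and I recommend proceeding as planned with native tdTomato fluorescence.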